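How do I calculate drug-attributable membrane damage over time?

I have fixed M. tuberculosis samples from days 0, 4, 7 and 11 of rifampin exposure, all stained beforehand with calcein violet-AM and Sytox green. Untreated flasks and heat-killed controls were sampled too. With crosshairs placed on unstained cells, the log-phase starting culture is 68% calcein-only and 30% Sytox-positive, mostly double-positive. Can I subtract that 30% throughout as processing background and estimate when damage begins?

That subtraction would build an error into every time point. Staining and fixing do not normally damage a third of the cells. Your starting culture should be approximately 90–95% calcein-only, and your crosshairs probably split healthy cells that have a little Sytox background.

Go back to the dual-stained day 0 file. Keep the unstained calcein threshold, but shape a polygon around all of the live cluster in the Sytox direction. Gate stained, heat-killed cells separately and count the remaining upper region as double-positive. Verify this with known live and killed mixtures, as the expected percentages have not been established across strains and media.

With those gates locked, add double-positive and Sytox-only fractions, then subtract the same day's untreated total from the treated total. A constant background fails because untreated cells also turn double-positive with age, leaving only around 60% calcein-only by day 11.

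Onset is the first sampling day when the excess clearly exceeds replicate variation. With rifampin, that may take seven to eleven days. Colony counts can drop by several logs while most cells remain calcein-positive, so measure killing by plating.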